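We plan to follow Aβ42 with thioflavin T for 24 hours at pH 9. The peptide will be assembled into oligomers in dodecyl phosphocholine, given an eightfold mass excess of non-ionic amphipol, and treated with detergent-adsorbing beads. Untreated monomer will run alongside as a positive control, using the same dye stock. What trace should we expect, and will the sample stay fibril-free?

**Best answer:** People usually worry that a flat trace means spoiled dye, but your positive control covers that.

More interesting is that you're using a binding probe alongside something that could interfere with recognition. That can produce false blanks, as when fixed mosquito guts seem free of malaria parasites, probably because fixation alters an antibody's site.

For such an error, there must be a target to miss. When this amphipol is added to Aβ42 monomer, there is: abundant fibrils grow with barely any fluorescence, possibly under a polymer coat, and imaging is needed to reveal them.

Your peptide, however, will already be assembled into oligomers when it meets the polymer. Under these conditions, that route keeps it fibril-free. Expect no significant rise, with a clear increase in the control. Keep the order of oligomers, polymer and then beads, and run the assay as planned.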